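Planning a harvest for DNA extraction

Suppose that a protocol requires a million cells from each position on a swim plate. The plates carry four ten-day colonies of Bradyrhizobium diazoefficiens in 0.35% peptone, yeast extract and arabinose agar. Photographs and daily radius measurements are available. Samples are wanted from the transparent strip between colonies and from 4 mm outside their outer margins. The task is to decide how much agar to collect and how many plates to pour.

Transparent agar near these colonies can be crowded. Allow roughly 10⁷ CFU/ml at 4 mm and 10⁸ between colonies. Since volume equals cells required divided by density, about 100 µl and 10 µl respectively should suffice, before extraction losses. Projecting a steep exponential decline from an assumed turbidity threshold suggests 10⁵ CFU/ml at 4 mm, demanding a hundred times more agar. That projection overlooks cells hidden in the haze and probable swimmers ahead of the front. Because the guide values come from a single strain, confirm them by dilution plating before scaling the harvest.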